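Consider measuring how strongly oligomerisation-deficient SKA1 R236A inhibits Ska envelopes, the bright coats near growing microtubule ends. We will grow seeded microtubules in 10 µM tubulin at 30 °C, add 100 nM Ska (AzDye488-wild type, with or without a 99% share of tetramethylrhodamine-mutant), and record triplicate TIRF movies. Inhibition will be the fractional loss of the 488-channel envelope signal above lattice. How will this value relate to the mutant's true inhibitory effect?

Let's write down what is in each chamber. Without mutant, we have 100 nM green wild type. With a 99% mutant share, we have 1 nM green wild type and 99 nM of a protein that the 488 channel doesn't report. We have changed the oligomerisation capacity of the mixture, but we have also cut the visible fraction a hundredfold.

Now imagine that the mutant behaves exactly like wild type. Envelopes form normally and contain just as much Ska, yet only one molecule in a hundred is green. The envelope signal above lattice drops to about 1%, and we report 99% inhibition when the truth is zero. Subtracting the lattice doesn't rescue us, because the difference between two signals that have both fallen a hundredfold also falls a hundredfold.

If the mutant really halves the envelope and the two proteins mix proportionally, we read 99.5%. If it abolishes the envelope, we read 100%. The whole biological range is squeezed into the last percentage point, where background noise will probably swamp it. Preferential recruitment of wild type could restore some signal, but even tenfold enrichment in an intact envelope would still read as 90% inhibition. Energy transfer to nearby tetramethylrhodamine could dim the green further, although that is secondary to dilution.

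So our value will sit near 100% almost regardless of what the mutant does. It will overstate any partial inhibition, and it would be right for complete inhibition only by coincidence. We should compare 1 nM green wild type plus 99 nM red mutant against 1 nM green wild type plus 99 nM red wild type, matching labelling efficiency and imaging settings. We can then measure envelope frequency and envelope-to-lattice contrast, especially in the bright red channel. To test whether the mutant actively interferes, we should also hold wild type at an envelope-forming concentration and add mutant on top.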